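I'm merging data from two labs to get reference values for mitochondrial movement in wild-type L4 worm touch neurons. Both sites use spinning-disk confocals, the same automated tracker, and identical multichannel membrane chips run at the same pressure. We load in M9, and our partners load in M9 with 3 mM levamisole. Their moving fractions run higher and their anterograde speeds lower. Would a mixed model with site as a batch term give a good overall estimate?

That model would average two different physiological conditions. Levamisole at this dose can make about twice the proportion of mitochondria move, even inside a chip, while slowing anterograde travel by around a quarter. Since drug and site coincide, a batch term cannot separate them.

Ask your partners to image stage-matched siblings in their chip with and without levamisole, at constant pressure, and add a group on agarose with the drug. Keep the axonal region, movie length, and tracker threshold fixed, and verify that faint movers are detected equally well. Compute movers divided by total for each worm, then run an analysis of variance with corrected pairwise tests. If treated worms in the chip match those on agarose and exceed the untreated ones, the drug is responsible. This check matters because the effect has little independent confirmation.

Build your reference values from drug-free recordings at both sites, and list treated animals separately. Give fraction, speed, and flux their own columns, since one adjustment cannot undo biases that run in opposite directions.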